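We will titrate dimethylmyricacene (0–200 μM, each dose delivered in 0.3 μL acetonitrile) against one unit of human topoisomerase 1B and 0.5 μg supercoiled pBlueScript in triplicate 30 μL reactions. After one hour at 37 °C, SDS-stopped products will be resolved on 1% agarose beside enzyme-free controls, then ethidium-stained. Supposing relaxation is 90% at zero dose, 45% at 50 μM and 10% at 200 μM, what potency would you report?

Relaxation falls from 90% to 45% at 50 μM, which puts half-maximal inhibition at about that concentration. This reading could fail if the acetonitrile were responsible for the decline. However, 0.3 μL in 30 μL is only 1% solvent, and every dose, including zero, receives the same volume. The enzyme still relaxes 90% of the plasmid in its presence, and a constant amount of solvent cannot explain a progressive fall to 10%. The inhibition is therefore attributable to the compound. I would report an apparent IC50 of roughly 50 μM under these assay conditions, with about 89% inhibition at 200 μM.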